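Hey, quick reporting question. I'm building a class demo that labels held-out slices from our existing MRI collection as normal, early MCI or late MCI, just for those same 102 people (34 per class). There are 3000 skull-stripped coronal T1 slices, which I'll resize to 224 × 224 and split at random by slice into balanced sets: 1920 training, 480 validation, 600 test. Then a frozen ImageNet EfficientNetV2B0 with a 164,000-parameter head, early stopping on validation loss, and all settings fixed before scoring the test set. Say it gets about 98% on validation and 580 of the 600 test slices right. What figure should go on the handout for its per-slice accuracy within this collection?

A random split by slice makes the test set a sample of held-out slices from the same people the model trained on. It can benefit from recognising their anatomy, but labelling slices from those 102 people is exactly your task. With the settings fixed beforehand, the test score estimates that directly, whereas the validation score helped choose the stopping point.

Could this just be a lucky split? With 580 correct out of 600, the binomial standard error is about 0.7 percentage points, giving a rough 95% interval of 95% to 98%. Another split might move the score by a point or two, which wouldn't change the message of a demo where chance is 33%. The validation result is also in line with that, so there's no need for repeated splits.

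Use 96.7%. The handout could read: "Per-slice accuracy was 96.7% (580 of 600; 95% confidence interval roughly 95% to 98%) on held-out slices from the same 102 people used in training."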